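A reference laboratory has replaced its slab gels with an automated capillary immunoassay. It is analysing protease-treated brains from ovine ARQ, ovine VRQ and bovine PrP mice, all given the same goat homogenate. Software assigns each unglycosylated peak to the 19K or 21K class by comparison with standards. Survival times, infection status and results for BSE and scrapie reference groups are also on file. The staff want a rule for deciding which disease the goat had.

Each peak is the joint product of isolate and recipient. Consequently, goat BSE sometimes yields 21K, even lines sharing a PrP sequence can differ, and better sizing cannot remove the ambiguity. Identification therefore needs host preference too. A susceptible host succumbs more often and sooner, so define efficiency as fraction positive times a score for positives' mean survival (1.00 under 200 days; 0.83, 0.67, 0.50, 0.33 per subsequent hundred; then 0.17). BSE transmits comparatively poorly to VRQ mice, so flag VRQ efficiency below both others. Evidence is limited, so verify this with your references and require agreement with individual brain traces.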